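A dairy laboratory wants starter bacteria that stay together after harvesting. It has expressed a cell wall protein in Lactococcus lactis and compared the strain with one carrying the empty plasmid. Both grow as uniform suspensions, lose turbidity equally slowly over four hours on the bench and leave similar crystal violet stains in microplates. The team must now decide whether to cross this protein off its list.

Crossing it off would treat a failure to form clumps as a failure to stay together. The right measurement follows from what produces each reading.

Turbidity in a standing tube falls faster when cells collide, attach and build sinking clusters. A protein that needs close contact may never start that chain. Crystal violet requires attachment to the plate, so it can miss the same protein.

We must therefore supply the contact. Dilute late exponential cultures in growth medium to OD600 0.5, and centrifuge 5 mL in identical 15 mL tubes at about 3,200 × g for 5 minutes at 4 °C.

Any attachments now reside in the pellet, so it must remain intact under its supernatant. Vortexing would destroy what we came to measure. Apply a mild, equal disturbance instead by rolling at 33 rpm at room temperature.

Escaping cells cloud the liquid, so its OD tracks release. Read three 100 µL samples from the top at 0, 30, 45, 60, 90 and 120 minutes, and average each set. Every interval contributes its duration multiplied by its mean OD, giving the area under the curve:

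AUC = Σ (tᵢ₊₁ − tᵢ) × (ODᵢ + ODᵢ₊₁)/2

Later release gives a smaller area. Obtain one area per strain from each of at least three independent experiments, and apply one-way ANOVA with Tukey's test. Poor growth or lysis would also shrink the area, so finish by resuspending everything and comparing total OD.

Support for these settings is narrow and comes from another organism. Tune the spin and schedule until the control disperses across several readings.

Slower release suggests stronger associations without proving direct binding, since packing and tube adhesion also matter. Report it separately from settling and staining. Cross the protein off only if surface display is confirmed and the confidence interval for the AUC difference falls within a margin set in advance.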